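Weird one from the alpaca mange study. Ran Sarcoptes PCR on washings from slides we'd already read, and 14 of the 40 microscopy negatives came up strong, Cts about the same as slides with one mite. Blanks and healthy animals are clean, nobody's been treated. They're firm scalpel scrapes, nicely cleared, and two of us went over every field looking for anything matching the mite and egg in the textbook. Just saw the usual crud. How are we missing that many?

My best bet is that the evidence is in the crud. You searched for textbook mites and eggs, but firm scraping cuts mites apart, hatching leaves broken shells, and clearing leaves both almost transparent. Alpacas can also have marked lesions with very few intact mites.

1. Fragments, eggshells and faecal pellets are the likeliest explanation. Lower the condenser or close its iris, scan at 100x and confirm at 400x. Look for loose legs or mouthparts, ridged cuticle, triangular spines, long bristles, brown leg supports, V-shaped split shells, boat-shaped halves and piles of dark oval pellets. Record mite fragments, shells and pellets separately, and both agree before accepting pellets alone or shell slivers, which resemble artefacts. Crush a known mite in negative scrapings to make a training slide.
2. Whole mites, especially larvae, may be hidden in thick crust or beyond the coverslip, where washing still collects them. Digest in warm 10% KOH, centrifuge and read the sediment.
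3. The assay may detect Chorioptes or Psoroptes, or mites may carry over on tools, which blanks can miss. Sequence a few products and use disposable blades.

The quickest test is to reread photographs or retained material blind, mixing those 14 with PCR negatives. If washing consumed everything, rescrape and photograph suspicious debris before PCR. Fragments concentrated in PCR positives would largely settle it.

If you still find nothing and sequencing confirms Sarcoptes, report them as PCR positive and microscopy negative. For slides you can't reread, say that no intact mites or eggs were seen and fragments weren't recorded. A similar Ct needn't mean an intact mite was there.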